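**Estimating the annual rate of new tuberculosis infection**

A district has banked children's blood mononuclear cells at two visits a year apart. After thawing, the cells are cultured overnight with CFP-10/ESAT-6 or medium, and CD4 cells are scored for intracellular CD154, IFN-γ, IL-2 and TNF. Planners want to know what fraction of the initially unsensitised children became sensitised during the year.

Classify each visit using cells that express any of the three cytokines. Require at least threefold background and a false discovery rate of at most 0.01, using MIMOSA on the paired cell counts. Divide new responders by baseline non-responders, acknowledging that weak responses are missed.

Background-subtracted CD154 alone retains noise and non-specific activation. It can wrongly exclude around half of unsensitised children at baseline and may scarcely rise upon infection. Because the evidence is limited and laboratories' findings conflict, verify both readouts locally against interferon-gamma release assay conversions.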